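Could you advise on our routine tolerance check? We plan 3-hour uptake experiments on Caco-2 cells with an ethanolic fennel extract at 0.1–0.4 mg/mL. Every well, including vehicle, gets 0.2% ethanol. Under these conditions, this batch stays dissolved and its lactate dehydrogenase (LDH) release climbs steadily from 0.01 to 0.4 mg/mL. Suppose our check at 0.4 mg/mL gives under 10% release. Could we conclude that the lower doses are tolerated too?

Most people would ask about the ethanol, but it is low and matched in your vehicle wells, so it won't confound the comparison.

The more interesting feature is that one high dose vouches for lower ones. That fails when poorly soluble material does less as more is added. A greasy antibacterial peptide, for instance, can clear bacteria on agar at a low dose and leave them growing at a high one, for unknown reasons. Ethanolic extracts can likewise damage membranes at modest doses yet look harmless at high ones, possibly because the harmful constituents precipitate.

That trap requires a curve that turns downward. Your batch remains in solution, and its curve rises throughout your range with the same cells and exposure. So yes, 0.4 mg/mL is your worst case. Run it against vehicle and full-lysis controls as usual, and if it passes, go ahead with all three hours of uptake at your chosen doses.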